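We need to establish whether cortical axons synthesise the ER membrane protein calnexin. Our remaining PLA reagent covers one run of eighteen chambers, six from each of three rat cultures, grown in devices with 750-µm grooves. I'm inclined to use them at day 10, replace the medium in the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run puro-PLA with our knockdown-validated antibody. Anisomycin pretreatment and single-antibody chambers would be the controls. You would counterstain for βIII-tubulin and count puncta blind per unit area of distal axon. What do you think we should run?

The antibody is validated and the controls address nonspecific signal, but neither tells me where a labelled chain was made. Filling all four reservoirs exposes the somata, which probably make far more calnexin than the axons. Could their product cross 750 µm in 15 minutes? Diffusion in the ER membrane would cover only tens of micrometres, and even a soluble truncated chain would manage perhaps 100 to 200. Fast transport at 1 to 2 µm per second, however, covers 900 to 1,800 µm. I don't know how much puromycylated calnexin would travel that way, but a small fraction could rival a sparse local signal, and anisomycin would abolish both.

There is also the question of whether the drug reaches the axons promptly. They lie in a shallow channel, typically several millimetres long, between two reservoirs. If I refill both equally, little pressure remains to displace the old medium, and puromycin diffuses only about a millimetre in 15 minutes. Exposure would then depend on accidental differences in pipetting, risking patchy labelling or a false negative. The channel holds only a microlitre or two, so a deliberate imbalance should flush it quickly.

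Dendrites worry me much less, because they are unlikely to span these grooves by day 10. The concentration and pulse length are reasonable, and shortening the pulse would sacrifice signal in our only run. Six chambers per culture allow three test chambers, one anisomycin control and both single-antibody controls.

We should run all eighteen at day 10, but give the 2 µM puromycin only to the axonal side, keeping both somatic reservoirs fuller throughout so that flow through the grooves opposes leakage. I'll deliver it by emptying both axonal reservoirs, loading one and letting it run through before levelling them, then time the 15 minutes from that flush. Anisomycin and fixative will go through the channel in the same way.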